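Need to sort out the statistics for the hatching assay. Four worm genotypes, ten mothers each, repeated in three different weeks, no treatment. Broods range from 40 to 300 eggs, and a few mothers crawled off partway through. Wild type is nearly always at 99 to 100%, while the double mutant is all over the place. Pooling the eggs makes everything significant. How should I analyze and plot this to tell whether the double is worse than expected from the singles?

Treat mothers as the replicates, since pooling eggs exaggerates significance, and test against a multiplicative expectation.

1. Keep mothers that crawled off, using the eggs they laid, then check that excluding them changes little. Omit them from brood sizes.
2. Fit hatched and unhatched counts with a beta-binomial model (glmmTMB in R), with genotype and week as fixed effects and genotype-specific dispersion for the variable double.
3. From the fitted proportions, calculate (double × wild type)/(single A × single B) with a 95% interval. An interval wholly below 1 means worse than expected. Avoid the default logit interaction, which near-perfect wild type distorts. If fitting fails, bootstrap mothers within genotype and week.
4. Plot one dot per mother, colored by week, with means, intervals and a line at the double's expected value.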